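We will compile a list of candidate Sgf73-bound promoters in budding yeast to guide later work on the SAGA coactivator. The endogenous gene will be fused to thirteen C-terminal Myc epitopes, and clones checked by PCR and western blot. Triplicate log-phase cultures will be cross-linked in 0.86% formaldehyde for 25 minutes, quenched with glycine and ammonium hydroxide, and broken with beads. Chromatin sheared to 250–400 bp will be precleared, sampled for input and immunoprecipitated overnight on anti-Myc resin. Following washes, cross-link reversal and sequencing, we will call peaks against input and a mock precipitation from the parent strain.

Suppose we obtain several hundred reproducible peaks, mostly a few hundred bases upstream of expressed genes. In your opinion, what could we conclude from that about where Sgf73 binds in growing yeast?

Let's imagine our list proves wrong although every control passed. What could we have missed? PCR and the western show that the fusion is present, but neither shows that it works. For the tag to invent hundreds of sites, though, it would have to redirect Sgf73 to new promoters. Sgf73 joins the deubiquitination module through its N-terminus and attaches to SAGA through internal regions, while our tag is C-terminal and expressed from the native promoter. Serious damage is unlikely, and would more probably weaken peaks than relocate them.

We might also be seeing the nonspecific recovery of heavily transcribed chromatin, which a mock can underestimate. That mainly affects tRNA genes and the bodies of very active genes. To explain our result, it would have to favour hundreds of upstream regions while sparing the parent strain on the same resin. It could account for a few entries, but hardly the overall pattern, which fits SAGA recruitment to upstream activating sequences.

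So we can conclude that Sgf73 associates with these promoter regions in log-phase yeast, probably within SAGA, and use them as our candidates. Cross-linking doesn't establish direct DNA contact or regulation, and peaks between divergent genes may belong to either neighbour.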